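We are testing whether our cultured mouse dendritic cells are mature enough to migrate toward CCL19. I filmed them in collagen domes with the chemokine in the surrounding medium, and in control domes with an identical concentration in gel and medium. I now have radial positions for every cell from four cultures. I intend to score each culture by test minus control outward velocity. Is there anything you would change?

Change the reference. Collagen might retain some CCL19, leaving your control with a slight outward gradient, so subtraction could make responsive cultures look unresponsive. Run chemokine-free domes and gel-only CCL19 domes alongside the others. Calculate v as mean change in radial distance per minute, and score v(test) − v(chemokine-free), checking that the latter is near zero. Gel-only domes should give negative v. Use your present control to measure the speed increase over untreated cells. Such drift is only thinly documented, in neutrophils, and its cause is unproven, so report that control's v separately.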